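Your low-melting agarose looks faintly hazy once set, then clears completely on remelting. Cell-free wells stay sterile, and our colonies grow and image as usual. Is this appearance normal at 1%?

Yes, that is normal. As agarose sets, its chains bundle into a network that scatters a little light, so a 1% gel looks faintly hazy and clears when melting takes the network apart. With sterile blanks and normal growth and imaging, you can keep using it as you are.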